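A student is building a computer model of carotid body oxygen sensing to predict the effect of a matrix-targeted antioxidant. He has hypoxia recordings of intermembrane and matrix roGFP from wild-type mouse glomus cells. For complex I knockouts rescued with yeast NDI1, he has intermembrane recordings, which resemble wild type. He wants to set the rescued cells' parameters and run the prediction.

**Can he reuse the wild-type matrix parameters?**

No. Matrix-facing NDI1 can turn the normal hypoxic fall in matrix ROS into a rise, even with complex I present. He could miss an increase that the antioxidant would act on.

**Why don't the matching traces settle this?**

Intermembrane ROS rises either way, possibly through peroxide escaping the matrix in rescued cells.

**What should he measure first?**

Evidence is sparse, so he should record matrix roGFP in rescued cells and calculate background-subtracted F400/F484 during hypoxia minus baseline. A positive difference means modeling matrix oxidation.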